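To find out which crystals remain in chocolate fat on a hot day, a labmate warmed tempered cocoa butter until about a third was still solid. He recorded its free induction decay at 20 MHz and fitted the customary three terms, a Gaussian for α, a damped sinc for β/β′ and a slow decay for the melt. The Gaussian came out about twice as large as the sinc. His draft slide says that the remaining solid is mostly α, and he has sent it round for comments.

The slide probably names the wrong polymorph, since α melts well before tempered crystals do. With one function per phase, whatever β/β′ signal the sinc cannot match leaks into the Gaussian. In partly melted fat, that can reverse the ranking.

His existing data allow a quick test. He can fit S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL) with positive, free parameters and compute 1/T² + A²/3. A result near 0.015 µs⁻², rather than 0.007, contradicts mostly α.

To get fractions, he should extend a 100 µs FID with CPMG echoes through the melt's decay and fit non-negative amplitudes only. Twenty Gaussians limited to T = 11–13 µs stand for α. Forty sincs spanning A = 0.145–0.190 rad/µs, each multiplied by exp[−½(Bt)²], share β/β′ with 100 exponentials spanning 17–45 µs. B is set beforehand on well-tempered butter, near 0.060–0.067 µs⁻¹. Two more sets of 100 exponentials describe semisolid (50 µs–2 ms) and melt (2 ms–1.2 s), with all exponentials log-spaced.

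The revised slide should show normalised class totals as estimates. Low-solid samples scatter by several points, so he needs replicates and a diffraction check.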